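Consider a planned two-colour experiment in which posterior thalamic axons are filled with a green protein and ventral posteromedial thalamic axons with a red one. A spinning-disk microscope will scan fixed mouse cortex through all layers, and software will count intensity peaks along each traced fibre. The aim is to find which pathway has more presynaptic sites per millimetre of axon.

Both labels fill the cytoplasm, so the peaks report axon shape, and the two pathways place their synapses differently. Perhaps a quarter of posterior thalamic synapses lie between swellings, against roughly one in twenty ventral posteromedial ones. Using the same software therefore need not cancel the error.

Let a length L of axon carry B presynaptic sites, of which a fraction s coincide with detected peaks. The number detected is s × B.

Now let the software find N peaks. Swellings can lack synapses, so only a fraction p are real sites, and the number detected is also p × N. Equating the two gives

B / L = p × N / (s × L).

The true green-to-red ratio is thus the raw ratio multiplied by (p_green / p_red) × (s_red / s_green).

Results are not consistent between laboratories, so test this for your own images. Sweep all four fractions over wide ranges. If the ranking holds, report raw peak densities with that range. If it flips, match axons of each colour to volume electron microscopy, score peaks and intervening shafts, and insert the measured fractions.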